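Skimming the leaf work, I'd have assumed that streptomycin, which stops protein synthesis in chloroplasts, must spare an enzyme made outside them. Yet it slows that enzyme's removal of the protective pigment zeaxanthin, possibly as an indirect response to stalled photosystem repair. The pigment has to be measured separately.

The petal work is similar. Repeated potassium iodide, given to Arabidopsis buds to clear hydrogen peroxide, also raises the superoxide signal by an unknown route, so misshapen cells can't be blamed on peroxide loss alone. In neither case does knowing the target tell me everything that changed.

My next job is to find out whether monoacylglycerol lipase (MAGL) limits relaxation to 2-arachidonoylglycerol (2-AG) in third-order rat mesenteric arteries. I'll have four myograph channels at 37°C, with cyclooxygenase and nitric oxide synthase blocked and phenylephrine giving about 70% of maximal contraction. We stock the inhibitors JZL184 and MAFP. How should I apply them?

I too will be inferring a target's role from a chemical's total effect, so any side action will be folded into my answer. The lipase inhibitor is my streptomycin or iodide, and arterial tone is the thing I might wrongly assume untouched. If it drops, I'll score the drop as stronger 2-AG relaxation and overstate MAGL's importance.

The plants only tell me to look. The particular fact is that these arteries reportedly relax to JZL184 above 300 nM and MAFP above 30 nM. The cause is unknown and the thresholds are loosely established, but I won't borrow the 1–10 µM used on cells. I'll give 300 nM JZL184 or 30 nM MAFP for 40 minutes, enough to enhance the response, since both bind covalently and inhibition builds with time. My first run will be inhibitor alone against vehicle in contracted segments, lasting as long as a curve, and I'll dilute further if the inhibitor lowers tone. If potentiation is absent later, I'll verify inhibition or incubate longer before raising the dose.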